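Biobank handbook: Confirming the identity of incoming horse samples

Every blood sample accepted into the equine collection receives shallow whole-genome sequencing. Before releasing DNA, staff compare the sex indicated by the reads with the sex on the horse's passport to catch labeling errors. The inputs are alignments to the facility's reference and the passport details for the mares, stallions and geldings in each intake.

1. Process all horses identically, because references and filters affect X coverage.
2. Divide X reads per base by reads per base on each of the 31 autosomes. Record the mean, Rx, and the interval Rx ± 1.96 × SD/√31, which reflects variation among chromosomes.
3. Inspect the distribution before applying any threshold. This is the essential step, since imperfect references can depress both sexes. Well-covered sheep on Oar_v4.0 lie near 0.74 and 0.42, so the human female threshold of 0.80 fails normal ewes.
4. If two modes appear, locate them by k-means (k = 2) and expect XX at about twice XY. With one mode, use verified controls, because k-means always produces a split.
5. Set two thresholds in the gap to leave room for doubtful samples. Intervals wholly above the higher are XX, and those wholly below the lower are XY. Derive horse values locally, as the tentative sheep pair, 0.65 and 0.50, may not transfer. Keep 0.80 and 0.60 if the modes approach 1.0 and 0.5.
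6. Hold passport mismatches and samples outside both clusters, since these may reflect swaps, mixtures or abnormal karyotypes.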